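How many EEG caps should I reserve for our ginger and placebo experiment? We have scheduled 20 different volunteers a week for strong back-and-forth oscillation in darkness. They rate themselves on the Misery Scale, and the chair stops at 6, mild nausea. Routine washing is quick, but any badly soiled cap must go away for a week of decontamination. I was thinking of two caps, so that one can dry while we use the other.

Reserve about seven, because stopping at mild nausea will not reliably prevent vomiting. The remaining scale points can pass in under 30 seconds.

For single sessions, assume roughly 6–25% will retch or vomit. Planning at the high end gives 20 × 0.25 = 5 potentially soiled caps weekly, plus your working pair. Allow cleaning time and warn volunteers beforehand. The rate is weakly established, so revise it using your own counts, including events after the chair stops.

Alternatively, stop once ratings reach 4 or 5, before nausea, although that protection is unproven.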